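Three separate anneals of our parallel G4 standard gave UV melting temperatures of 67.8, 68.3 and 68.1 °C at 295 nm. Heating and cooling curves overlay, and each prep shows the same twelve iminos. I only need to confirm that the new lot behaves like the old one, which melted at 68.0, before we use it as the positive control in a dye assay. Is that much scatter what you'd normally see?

Yes, that is normal scatter, and the new lot passes. Your three values average 68.1 °C with a standard deviation of about 0.25 °C, and the old value of 68.0 sits comfortably among them. Independent UV melts commonly differ by around 0.5 °C, sometimes a degree, because baseline selection, temperature measurement and small differences in potassium concentration all move the apparent midpoint.

Your other checks agree. Overlapping heating and cooling curves show that melting is reversible and close to equilibrium at your ramp rate, while the same twelve iminos show that you get the same three-tetrad fold each time. I'd go ahead with the dye assay without further characterisation.

Use the same annealing procedure and keep the potassium concentration as it was for the old control. Set the DNA concentration from the absorbance at 260 nm, measured the same way as before, since an error in the supplier's nominal yield could change your dye signal even with perfectly folded material.

For future lots, record the buffer, strand concentration, ramp rate and fitting method alongside these results. A melting temperature within 1 °C of 68.0 with a matching imino pattern is a sensible acceptance criterion.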